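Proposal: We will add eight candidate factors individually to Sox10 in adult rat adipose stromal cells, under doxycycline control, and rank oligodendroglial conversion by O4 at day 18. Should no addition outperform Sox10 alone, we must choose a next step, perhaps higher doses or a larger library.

Review: Both options assume that a marker keeps its meaning outside the tissue where it was established. Elsewhere, unexamined cells may share it and inflate the count. CD4, borrowed from mouse work as a T cell label, also stains many B cells in rat spleen.

Here Sox10 alone induces O4 and proliferation without full conversion. Your baseline would be inflated, and a useful partner could look worthless.

I would first retest the same eight, fixing at four and six weeks, because converts only begin appearing at three to four. Count small, branched cells expressing myelin-associated glycoprotein (MAG), thresholded on vector-only wells, and compare with Sox10 alone. MAG starts absent and appears unusually early in this system. MBP, MOG, CNPase and O1 cannot replace it, since untreated cells already express them.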